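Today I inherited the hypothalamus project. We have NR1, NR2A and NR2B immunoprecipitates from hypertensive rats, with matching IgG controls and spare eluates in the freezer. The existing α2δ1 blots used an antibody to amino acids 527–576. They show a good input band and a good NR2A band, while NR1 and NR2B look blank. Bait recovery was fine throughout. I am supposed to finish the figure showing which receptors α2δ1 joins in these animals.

NR2A is positive while NR1 is negative, and that is odd, because assembled NR2A receptors contain NR1. I would expect the NR1 beads to have collected those complexes too. Both blank lanes rest on a single internal epitope, which might be readable in one bound pool and unreadable in another. A good input band doesn't settle that.

I'll thaw the spares, reduce them and run sister blots, carrying input and IgG on each. An antibody to the N terminus of α2 will provide my main readout, and one to δ1 will confirm it. The original antibody gets a third blot for comparison.

Wherever the first two are reliably above IgG, I'll mark the subunit as associated, even if that erases our NR2A story. A lane stays negative only if its bait is well captured and no probe finds anything. I'll also match loading by N-terminal intensity to learn whether the old antibody is merely less sensitive.

The precedent here is slim. Differential glycosylation could explain a mismatch, but I would need the lost signal to return after PNGase F before arguing for it.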